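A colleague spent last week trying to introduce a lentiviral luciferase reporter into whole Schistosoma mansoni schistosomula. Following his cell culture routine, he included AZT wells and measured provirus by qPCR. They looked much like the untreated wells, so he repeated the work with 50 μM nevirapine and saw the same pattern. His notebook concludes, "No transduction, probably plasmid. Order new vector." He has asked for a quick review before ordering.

Hold the order, because successfully transduced schistosomula can give this very pattern. Nevirapine avoids AZT's need for activation, but nothing here shows that either drug reached its target. The evidence for such insensitivity is narrow and its cause unknown, so check the stock directly.

Treat it with DNase, heat half at 65°C for two hours, and give larvae matched doses. Then sequence vector–genome junctions. If heating abolishes the signal and the long terminal repeat's final CA abuts worm DNA, the data support transduction. Suspect plasmid or unintegrated DNA if the signal survives heating or junctions are missing.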